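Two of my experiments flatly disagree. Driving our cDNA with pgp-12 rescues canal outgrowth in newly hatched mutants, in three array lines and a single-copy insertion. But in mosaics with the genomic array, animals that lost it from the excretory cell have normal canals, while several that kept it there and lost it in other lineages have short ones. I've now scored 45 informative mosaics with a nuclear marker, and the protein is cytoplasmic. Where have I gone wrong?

You probably haven't gone wrong at the bench. The pgp-12 promoter is also active in other embryonic tissues, so my bet is that the gene acts outside the excretory cell and your construct supplies it there. Your mosaics point that way in both directions, whereas all four rescue lines would share the promoter's leak. I'd consider these explanations, in order:

1. The construct is expressed elsewhere in embryos. Rescue at hatching reflects embryonic expression, and a little protein may suffice. The epidermis is the best candidate, because the canals grow along it. The leak may vary with copy number, so image a bright nuclear reporter with the same promoter and UTR, ideally single-copy, from bean stage to hatching.
2. Both results are real. The gene normally acts in a neighbor, but strong expression in the canal bypasses that need. Even single-copy pgp-12 could far exceed the native level, so check whether endogenously tagged protein is in the excretory cell at all.
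3. The mosaics are misleading. Protein inherited from a precursor could protect a cell that lost the array, while silencing or overexpression could explain short canals in carriers. That takes two separate problems. Check whether canals stay normal after early losses, in AB or ABp, where carryover should be least, and whether the array shortens canals in nonmosaic animals.

The quickest step is to go back to the animals with short canals and ask which losses they share. Remember that hyp7 is a syncytium derived from both AB and C, so an epidermal focus may not map neatly. Then drive the cDNA in the candidate tissue, using dpy-7 or lin-26 regulatory sequences for epidermis, and score at hatching. Also try a cleaner canal promoter, the 785 bp upstream of the T28H11.8 start codon, though it starts hours after the cell's birth, so failed rescue alone is ambiguous.

The most direct test of a leak is mosaic analysis of the pgp-12::cDNA array itself, with your nuclear marker. Rescue after early loss from the excretory lineage means that it works from elsewhere, while rescue that strictly follows the cell favors the second or third explanation. If it remains ambiguous, deplete the endogenous protein in each tissue with a degron, such as ZF1 with T28H11.8 driving ZIF-1 for the canal. Endogenous ZIF-1 degrades ZF1-tagged proteins in early embryonic somatic cells, so include a tag-only, no-driver control, and use zif-1(gk117) if your protein is needed then.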